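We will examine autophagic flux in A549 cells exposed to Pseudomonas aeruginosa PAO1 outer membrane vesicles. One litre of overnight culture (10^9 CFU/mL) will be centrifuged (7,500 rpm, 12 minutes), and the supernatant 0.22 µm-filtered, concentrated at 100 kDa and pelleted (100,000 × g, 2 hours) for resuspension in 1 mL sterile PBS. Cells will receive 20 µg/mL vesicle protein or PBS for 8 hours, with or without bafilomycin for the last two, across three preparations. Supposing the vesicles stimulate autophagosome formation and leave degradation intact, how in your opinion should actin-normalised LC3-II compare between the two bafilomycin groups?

Actin-normalised LC3-II should be higher with vesicles plus bafilomycin than with PBS plus bafilomycin.

Bafilomycin blocks lysosomal degradation, so LC3-II accumulates during the last two hours according to how quickly autophagosomes are being made. Faster formation in vesicle-treated cells therefore gives a stronger band. Because degradation is otherwise intact, the increase caused by bafilomycin should also be larger in vesicle-treated cells than in PBS controls. Without bafilomycin, the two groups may differ only modestly, since the extra LC3-II is being cleared.

Live PAO1 could provoke autophagy too, but it would first have to reach the cells. Centrifugation removes most of the bacteria, and the remaining rods, roughly 0.5 µm or more across, are retained by an intact 0.22 µm filter. Carryover would require a filter failure or later contamination, repeated across preparations to give a consistent effect, and nothing here suggests either. The design is suitable, and a consistently higher signal under bafilomycin across the three preparations would support increased autophagosome formation in response to the vesicles.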